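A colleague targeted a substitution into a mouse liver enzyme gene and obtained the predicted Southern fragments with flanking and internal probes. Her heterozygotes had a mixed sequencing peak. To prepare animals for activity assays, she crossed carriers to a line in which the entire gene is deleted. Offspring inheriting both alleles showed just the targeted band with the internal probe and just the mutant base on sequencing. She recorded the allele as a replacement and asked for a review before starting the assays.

Her conclusion is sound. The time to doubt a result like this is when the only evidence comes from animals that still carry a wild-type chromosome. Homologous recombination can generate a tandem duplication whose ends lie outside the diagnostic fragments, leaving normal sequence alongside the engineered copy. In an ordinary heterozygote, the normal band and base from that extra copy are indistinguishable from those of the untargeted chromosome.

Her assay animals, however, carry the knock-in opposite a complete deletion. The deleted chromosome contributes nothing to the internal probe signal or the sequencing reaction, so both report on the targeted chromosome alone. Had it kept a normal copy, she would have seen a normal band and a second peak. She saw neither, and the flanking probes already place the change at the intended locus.

There is no reason to add copy number measurements, genome sequencing or pulsed-field gels. She should keep the record as written, include the blot and trace from these offspring, and begin measuring enzyme activity.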